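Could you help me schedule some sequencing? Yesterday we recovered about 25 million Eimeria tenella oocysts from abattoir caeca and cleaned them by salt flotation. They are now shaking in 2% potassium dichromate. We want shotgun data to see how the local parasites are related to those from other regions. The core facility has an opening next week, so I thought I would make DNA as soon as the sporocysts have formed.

Book a slot after week five instead. Newly sporulated oocysts can yield mostly foreign reads, and further storage may give around ten times the nuclear depth, probably as chicken and bacterial DNA breaks down. Leave your flask shaking at about 21°C and keep it out of the freezer. Organellar reads will remain a minor share. Five weeks is a lightly tested guide, so track parasite nuclear copies per nanogram by weekly qPCR. Once that value stops climbing, rinse away the dichromate, break the oocysts with beads and extract.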